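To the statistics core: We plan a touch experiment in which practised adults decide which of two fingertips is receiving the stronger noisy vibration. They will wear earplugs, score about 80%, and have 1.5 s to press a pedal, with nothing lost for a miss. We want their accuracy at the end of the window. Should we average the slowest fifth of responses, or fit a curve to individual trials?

Reply: An average can stand in for an endpoint only if things have stopped changing, and your endpoint is a limit that participants can anticipate. People working towards such a limit may become steadily easier to convince, so that performance is still falling when time expires.

Your slowest fifth will include many presses made well before 1.5 s, probably on better evidence than the final ones. Its average would then flatter the endpoint. In visual motion tasks, even an unpenalized window can yield very few misses and a gradual descent to roughly chance, for easy stimuli too. That finding varies between labs, and for touch it is only a suspicion.

Fit the curve, which lets you check. For each person, use logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), where RT is response time. Keep b1 ≥ 0, and choose a by grid search on squared error. Evaluate it at 1.5 s, and report the group confidence interval beside the omission counts. Because that value is partly extrapolated, confirm that the response time tail is smooth, and that the same regression doesn't falsely reach chance on simulated data with fixed decision bounds.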